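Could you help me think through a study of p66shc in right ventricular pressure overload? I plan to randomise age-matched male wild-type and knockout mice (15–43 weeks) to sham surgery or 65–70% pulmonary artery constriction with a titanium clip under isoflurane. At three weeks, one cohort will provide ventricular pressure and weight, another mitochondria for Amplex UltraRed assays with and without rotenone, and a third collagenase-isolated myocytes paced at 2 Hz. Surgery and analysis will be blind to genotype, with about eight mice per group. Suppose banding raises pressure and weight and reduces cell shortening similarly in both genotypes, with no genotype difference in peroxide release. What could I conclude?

The rise in pressure and ventricular weight, together with reduced shortening, shows that banding produced a phenotype that deletion could have modified. Similar pressures also suggest that both genotypes faced comparable loads.

One concern is that isolated mitochondria lack the cytosolic signalling that recruits p66shc, so a transient effect in the living heart could be missed. However, three weeks of overload allows ample time for recruitment before isolation, and any missed peroxide difference evidently did not produce a detectable change in hypertrophy or shortening. This limits the peroxide claim to the assay conditions without overturning the result.

Collagenase isolation also favours surviving, healthier myocytes. To conceal protection, that selection would have to differ substantially between genotypes. This is unlikely when the banding defect remains visible in both and ventricular weight independently agrees.

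The reasonable conclusion is that p66shc is not required for right ventricular hypertrophy or impaired myocyte shortening after three weeks of this overload in male mice, and that its deletion does not detectably alter peroxide release from isolated mitochondria. Eight mice per group argues against a large effect, with the confidence interval for the genotype-by-surgery interaction setting the bound. Later failure and whole-ventricle function remain untested.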